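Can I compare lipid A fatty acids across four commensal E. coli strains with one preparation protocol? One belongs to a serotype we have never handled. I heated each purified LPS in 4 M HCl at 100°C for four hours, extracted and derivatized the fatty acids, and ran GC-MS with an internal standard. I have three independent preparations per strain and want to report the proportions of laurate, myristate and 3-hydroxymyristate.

An analysis of hydrolyzed LPS reports only what the hydrolysis sets free. That becomes a concern when people use dilute acetic acid to detach whole lipid A from the core. An unfamiliar strain can resist that gentle step, leaving a small and possibly biased sample for the mass spectrometer. In that work, you would check cleavage on a gel, strengthen the treatment gradually if needed, and confirm with another hydrolysis.

You used 4 M HCl, which releases fatty acids by breaking their own ester and amide bonds. Their recovery does not depend on first detaching intact lipid A under mild conditions, so the new serotype gives you no reason to develop a separate protocol.

Go ahead with your comparison. Divide each peak area by the internal standard's area, convert to moles using calibration standards, and express each fatty acid as a percentage of their sum. Report the mean and spread of the three preparations, with your normal blanks and recovery checks. Describe the result as overall fatty acid composition, since it does not show which chains shared a molecule.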